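An incidental trait that feeds a score can pass for the property being scored.

Guanine-rich patches of bacterial DNA produce certain motifs by chance. Compared with a fully shuffled sequence, a patchy genome therefore seems specially enriched in them. Shuffling within short windows preserves the patches and gives a fairer expectation.

Yeast cells that gain little volume before committing to division seem to have lost a brake. But gain depends on growth rate as well as waiting time, so slow growers earn that label with normal timing.

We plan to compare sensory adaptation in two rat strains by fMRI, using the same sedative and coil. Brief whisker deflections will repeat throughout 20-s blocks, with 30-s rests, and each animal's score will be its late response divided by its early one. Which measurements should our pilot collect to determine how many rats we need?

A sample size based on this ratio assumes that only adaptation moves it. If something else does, extra animals just estimate a misleading difference more precisely.

| Score | Claimed property | Other input |
|---|---|---|
| Motif excess | Specific enrichment | Patchiness |
| Volume gain | Division timing | Growth rate |
| Late/early ratio | Adaptation | Undershoot |

The strain whose signal dips less after each deflection could wrongly seem to adapt less. In sedated rats this remains a suspicion, and response timing may differ from ours.

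Undershoots add up within a block, so plateaus can differ despite identical onsets and adaptation. The pilot should therefore collect transient, sustained and post-block offset amplitudes. Start from the human windows of 4–6, 12–20 and 26–30 s after onset, and adjust them on the pooled rat timecourse. Check whether offsets differ between strains and track the ratio within each. Then size the experiment for the strain term in sustained ~ strain + transient + offset.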